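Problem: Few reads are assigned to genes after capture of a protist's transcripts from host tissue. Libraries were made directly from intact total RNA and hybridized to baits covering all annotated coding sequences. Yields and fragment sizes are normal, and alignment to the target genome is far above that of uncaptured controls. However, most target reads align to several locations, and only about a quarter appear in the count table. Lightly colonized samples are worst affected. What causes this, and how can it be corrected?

The likeliest cause is the protist's own rRNA. It dominates total RNA libraries and can survive capture even with coding-sequence baits, then aligns to the repeated rDNA copies, inflating target alignment without adding counts. Lightly colonized samples probably suffer most because they offer little true target, and conserved host rRNA can also misalign there.

Carryover varies between systems, so confirm it by running SortMeRNA and seeing where the multimappers land on a combined host and protist reference. If they fall in coding gene families instead, requantify with Salmon.

For rRNA, remake the libraries with oligo(dT) selection before capture, using 500 ng to 1 µg of RNA. Plan on about half of target reads then being countable, but pilot a lightly colonized sample first. Deplete both organisms' rRNA instead if you need nonpolyadenylated transcripts. Pool samples by colonization level. Existing libraries can be recaptured or sequenced deeper if duplication among coding reads is low.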